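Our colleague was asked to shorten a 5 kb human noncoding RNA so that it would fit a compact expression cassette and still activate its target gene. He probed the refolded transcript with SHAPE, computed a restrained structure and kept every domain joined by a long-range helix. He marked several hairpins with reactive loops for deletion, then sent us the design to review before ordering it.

This design could delete half of an essential contact. SHAPE reflects the prevailing refolded structure, so those loops may have distant partners transiently or when proteins bind. Resampling the restrained model may not reveal them. Before cutting, he should also fold the entire RNA without SHAPE or a distance limit. He should test leading helices found in both folds and in each alone by compensatory mutation, without demoting thermodynamics-only candidates for reactivity or local pairing. Both strands of every rescued helix should stay. The shortened RNA still needs assaying, since both folds can miss contacts.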